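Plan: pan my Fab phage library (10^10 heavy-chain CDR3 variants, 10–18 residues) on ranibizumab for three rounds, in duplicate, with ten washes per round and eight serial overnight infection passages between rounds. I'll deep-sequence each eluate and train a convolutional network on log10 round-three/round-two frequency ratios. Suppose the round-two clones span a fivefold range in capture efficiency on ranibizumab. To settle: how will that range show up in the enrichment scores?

I need to trace what happens between the two sequenced samples. The round-two eluate goes through eight overnight infection passages and then one capture step. Each clone's frequency ratio is therefore its relative propagation over all eight passages multiplied by its relative capture. On the log scale those terms add, and fivefold in capture contributes a span of 0.70.

Could propagation rival that? Fab sequences can differ in their burden on the host, their folding and export, and their effects on phage assembly and infection. With one amplification, modest differences would be secondary. Here they compound, and since the eighth root of five is about 1.22, a 22% advantage per passage equals the entire binding range. Even 10% gives about twofold, or 0.33 log units, while 50% gives about 26-fold, or 1.4. The shared framework limits the variation, but differences of tens of percent per overnight culture are plausible among CDR3s varying in length, charge, hydrophobicity and cysteine content. Clones that express Fab poorly may grow best.

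As a rough example, a weak binder growing 30% better per passage gains about eightfold. It then outscores a clone captured five times as efficiently by about 0.2 log units. Slow growers may disappear altogether.

Would the duplicates warn me? Probably not, because sequence-dependent growth repeats in both. The network could learn it too, and predict held-out scores well while ranking binders badly.

So I don't expect a clean 0.70-log spread ordered by capture. That signal will be embedded in a probably wider spread, with propagation contributing as much or more and many rankings reversed. I'd cut to one short amplification, sequence the phage actually entering round three, and train on round-three output over that input. If the eight passages must stay, sequencing that input still separates growth from capture for the clones that survive.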